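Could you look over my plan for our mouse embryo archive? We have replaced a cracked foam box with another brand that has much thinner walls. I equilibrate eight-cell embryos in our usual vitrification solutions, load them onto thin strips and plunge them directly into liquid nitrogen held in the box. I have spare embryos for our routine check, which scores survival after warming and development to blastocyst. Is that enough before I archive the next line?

Yes, go ahead with your routine check. Wall thickness matters when a box sits in a −80 °C freezer and its insulation sets a slow cooling rate. A replacement then needs its curve logged, because overly fast cooling can cause damage that appears days later. Your embryos are vitrified by direct contact with nitrogen, so the walls do not set their rate, and the 1 °C/min target does not apply. Keep the nitrogen topped up, retain your exposure times and loading volume, and archive once the spare embryos meet your usual criteria.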